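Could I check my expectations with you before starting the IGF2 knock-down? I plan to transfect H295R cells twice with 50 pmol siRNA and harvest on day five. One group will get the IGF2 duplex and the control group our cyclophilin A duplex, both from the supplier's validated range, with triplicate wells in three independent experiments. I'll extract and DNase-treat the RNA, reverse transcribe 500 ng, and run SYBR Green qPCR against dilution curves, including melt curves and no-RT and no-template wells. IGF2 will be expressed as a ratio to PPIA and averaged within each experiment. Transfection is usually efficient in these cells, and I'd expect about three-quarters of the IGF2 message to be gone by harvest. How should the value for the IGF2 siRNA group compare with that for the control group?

I'm dividing by PPIA, so I need it to be the same in both groups. General transfection stress should be shared and largely cancel. But PPIA is the gene encoding cyclophilin A, which means the control duplex directly knocks down the reference, in the control group alone.

How much would that matter? If I set untreated IGF2 and PPIA to 1, the IGF2 siRNA group gives 0.25 divided by 1, or 0.25. If the validated cyclophilin duplex works about equally well, the control gives 1 divided by 0.25, or 4. Even 50% PPIA knock-down would double the control ratio. Dilution curves, melt curves and no-RT wells wouldn't flag this, although raw PPIA Ct values should be roughly two cycles later in the controls at equal RNA input.

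I'd therefore expect the IGF2 siRNA group to read roughly one-sixteenth of the control instead of one-quarter, suggesting about 94% knock-down when the truth is 75%. The exact figure depends on how well PPIA is silenced. I'd use a non-targeting duplex as the control and normalise to two untargeted genes, such as TBP and HPRT1, after checking their stability. The cyclophilin duplex can stay as a positive control for transfection.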